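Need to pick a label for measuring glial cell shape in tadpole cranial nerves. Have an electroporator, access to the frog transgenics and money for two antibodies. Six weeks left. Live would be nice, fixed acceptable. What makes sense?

I'd use sparse electroporation of a membrane-targeted fluorescent protein, such as GFP-CAAX. It outlines thin sheaths that cytoplasmic labels miss, gives you isolated cells whose borders you can measure, and works live or fixed. The main uncertainty is how readily you can hit glia in your nerve, so pilot that this week.

Borrow a ready-made CMV or CAG plasmid, since cloning would eat into your time. In anesthetized tadpoles around stages 45 to 48, ideally albinos, inject a few tens of nanoliters at about 1 µg/µl with Fast Green beside the nerve. As a starting point, try five 50 ms pulses at 15 to 25 V with fine electrodes on either side, adjusting for spacing and survival. Image two to three days later, and dilute the DNA if cells overlap.

These promoters label other cell types too, so look for cells that wrap or follow labeled axons. A neuronal reporter line in a contrasting color makes that easy. I'd buy chicken anti-GFP to boost fine processes after fixation, and a Xenopus-reactive Sox10 antibody to check identity. Skip GFAP, as Xenopus lacks the gene.

There are three reasonable alternatives:

- A sox10 reporter is quickest for cell position and soma shape, provided it labels glia in your nerve at your stage. In the larval Xenopus olfactory nerve, it can label just a few round surface cells and miss the wrapping glia, so there I'd buy anti-vimentin instead of anti-Sox10. Results vary between labs, so check your line first, and expect neighboring cells to merge where labeling is dense.
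- Single-cell electroporation of fluorescent dextran is better if plasmid expression is poor and the nerve is accessible, and gives shapes the same day.
- Vimentin staining is the fixed fallback, though it shows only the main processes. Hold off buying the second antibody until the pilot tells you whether you need this instead.

Give the pilot two weeks, collect for three, and keep the last for analysis. Take stacks with a 40x or 60x water objective at about 0.5 µm steps, aiming for 20 to 30 cells from at least six animals per group. Keep live and fixed measurements separate, because fixation shrinks cells.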